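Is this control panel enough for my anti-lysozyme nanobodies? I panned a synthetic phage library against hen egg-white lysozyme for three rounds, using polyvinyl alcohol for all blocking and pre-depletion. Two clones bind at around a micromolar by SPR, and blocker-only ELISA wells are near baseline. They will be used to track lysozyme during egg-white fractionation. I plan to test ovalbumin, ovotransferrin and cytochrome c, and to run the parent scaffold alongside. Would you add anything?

Your panel is suitable, so go ahead. An extra control becomes a priority when the blocker contains a relative of the target. Milk, for example, contains α-lactalbumin, which shares lysozyme's fold, and clones that bind both can survive depletion on milk. You used polyvinyl alcohol throughout. It contains no protein, so your blocker supplies no homologue to test.

Your controls should therefore follow the intended samples, as yours do. Ovalbumin and ovotransferrin are abundant in egg white, and cytochrome c checks whether the clones simply stick to small, positively charged proteins.

Titrate each nanobody against lysozyme in twofold steps from about 0.08 to 10 µM, extending downward if the responses saturate. Test the three controls at the top concentration in the same orientation, and put the parent scaffold over all four surfaces. If the clones bind only lysozyme and the parent binds nothing, report selectivity against that panel. Binding to the unrelated proteins would suggest stickiness.

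Should you later move to samples containing other members of the lysozyme family, titrate those proteins then.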